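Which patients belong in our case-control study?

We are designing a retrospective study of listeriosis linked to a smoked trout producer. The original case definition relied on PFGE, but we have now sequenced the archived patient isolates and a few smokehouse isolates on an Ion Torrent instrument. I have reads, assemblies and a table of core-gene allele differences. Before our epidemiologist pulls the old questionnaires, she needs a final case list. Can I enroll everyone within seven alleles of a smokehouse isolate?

Best answer: Base the list on clade membership. One lineage can reach several unconnected producers, so a patient infected elsewhere may be fewer alleles from a trout isolate than true cases are from each other. No cutoff can sort out that overlap.

1. Sequence more fish and smokehouse isolates to distinguish shared variants from individual ones. Add known unrelated PFGE matches and an outgroup, such as the same sequence type with another pattern.

2. Combine assembly-based and assembly-free allele calls, ignoring missing loci pairwise. Assembly-based calls alone can also serve. Assembly-free core calls alone can misplace an outsider, possibly because more loci go uncalled.

3. Build a neighbor-joining tree and root it on the outgroup. This is the crucial choice, because neighbor joining allows unequal evolutionary rates. UPGMA assumes equal rates and can attach a close outsider before a divergent true case. Single linkage also joins by raw distance, and minimum spanning trees can be ambiguous.

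4. Provisionally accept patients within the clade containing the source isolates and firmly linked cases. Report distances beside the tree.

5. Confirm with whole-genome MLST, SNPs or both, however small the distances. For SNPs, map to a close, preferably closed genome, filter dense variants (three or more within 1,000 bases), and build a bootstrapped maximum likelihood tree. Recheck counts without the outgroup.

6. Verify that the known unrelated isolates fall outside, and list the variants separating each excluded isolate from all members. Inspect reads where methods disagree, since they count indels, intergenic changes and tandem repeats differently. On Ion Torrent, watch for homopolymer errors too. Settle outbreak membership with exposure and traceback evidence, but keep trout consumption out of the case definition used to test that exposure.

The evidence for these settings is narrow and rests on BioNumerics calls, so use your unrelated controls to check your own pipeline.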